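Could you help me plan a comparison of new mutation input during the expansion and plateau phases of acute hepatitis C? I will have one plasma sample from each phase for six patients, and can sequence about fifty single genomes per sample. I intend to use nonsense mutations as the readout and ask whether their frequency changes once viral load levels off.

Analyse each patient's two samples together before splitting them by phase. A stop can be present in several genomes and at more than one visit in acute hepatitis C. At fifty genomes per sample, ordinary polymerase errors would rarely coincide, so those copies probably trace to one event. Scoring them all could make an expansion mutation look like fresh input at the plateau.

Start by pulling out sites with editing signatures, for example G-to-A changes at tryptophan codons. These can be hit repeatedly, so give them their own rate and combine copies only when other evidence links the genomes.

At all other sites, keep one event per patient, position and substitution. Credit it to the phase in which it first appears, remembering that it may have arisen before you detected it. Divide each phase's events by the stop-capable sites summed over its genomes. If a repeat also occurs in other patients, examine that site separately as a possible hotspot or artifact.

This is a working convention without a demonstrated gain in accuracy. Run your paired comparison on the merged counts, and put the every-copy comparison next to it.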